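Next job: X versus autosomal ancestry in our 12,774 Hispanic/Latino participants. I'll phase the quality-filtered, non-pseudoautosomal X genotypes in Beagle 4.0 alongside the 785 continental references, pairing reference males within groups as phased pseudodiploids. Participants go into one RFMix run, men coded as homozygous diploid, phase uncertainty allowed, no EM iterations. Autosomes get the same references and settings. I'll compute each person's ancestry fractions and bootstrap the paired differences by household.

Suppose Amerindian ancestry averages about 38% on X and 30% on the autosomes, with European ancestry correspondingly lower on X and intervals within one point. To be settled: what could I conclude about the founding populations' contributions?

Could doubling each man's X distort the calls? Both copies are his true haplotype, so phase swaps change nothing, and without EM the duplicates never enter training. This coding cannot plausibly create an eight-point excess, which also far exceeds the intervals.

Females supply about two-thirds of X ancestry and half of autosomal ancestry. With Amerindian fractions f and m among female and male founders, (2f + m)/3 = 0.38 and (f + m)/2 = 0.30 give roughly 54% and 6%, assuming one admixture pulse many generations ago. Those figures are model-dependent, but the direction is clear. Admixture was sex-biased, with Amerindian ancestry contributed disproportionately by women and European ancestry disproportionately by men.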